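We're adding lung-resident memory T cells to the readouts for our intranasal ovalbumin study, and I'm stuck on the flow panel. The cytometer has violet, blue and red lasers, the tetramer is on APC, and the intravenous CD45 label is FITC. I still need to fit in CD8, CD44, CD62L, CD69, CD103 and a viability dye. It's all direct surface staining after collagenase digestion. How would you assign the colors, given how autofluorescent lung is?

I'd use CD69 PE, CD103 BV421, CD8 BV785, CD44 PE-Cy7, CD62L BV605 and a fixable near-infrared viability dye. That gives your residency markers bright dyes and leaves BV510, where lung autofluorescence is strong, empty.

Plot that empty channel against FITC to exclude autofluorescent macrophages, then gate live, IV-negative, CD8-positive, tetramer-positive cells. Use unstained lung, fluorescence-minus-one controls for CD69 and CD103, and naive lung for the tetramer gate.

Block Fc receptors and stain with tetramer before the antibodies. Choose CD8 clone KT15 if available, even if it means swapping colors, since 53-6.7 can increase nonspecific Kb tetramer binding. If CD8 or CD62L looks weak, compare digested and undigested spleen, and shorten the digest if it's responsible.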